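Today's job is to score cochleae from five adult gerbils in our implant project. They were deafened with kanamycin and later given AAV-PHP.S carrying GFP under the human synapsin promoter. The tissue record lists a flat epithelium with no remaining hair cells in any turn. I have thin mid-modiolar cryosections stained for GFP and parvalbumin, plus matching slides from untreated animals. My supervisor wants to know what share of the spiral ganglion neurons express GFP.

Will these slides do? With this capsid, hSyn can also drive expression in inner hair cells, and thin mid-modiolar cuts sample too few of them to judge it. When that matters, I need roughly 220 µm sections perpendicular to the modiolus. These ears, however, have no hair cells left to label, and the question concerns the ganglion, which my slides show well. I'll count as usual, dividing GFP-positive neurons by all parvalbumin-positive neurons in each turn, and give neuron densities alongside those of the untreated animals.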